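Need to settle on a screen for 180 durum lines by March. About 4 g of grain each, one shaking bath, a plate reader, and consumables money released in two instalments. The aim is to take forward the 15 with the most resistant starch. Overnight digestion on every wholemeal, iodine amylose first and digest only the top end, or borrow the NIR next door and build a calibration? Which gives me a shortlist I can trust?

Run iodine amylose on all 180, then digest the top 40 or so. Amylose picks out large gains in resistant starch well, and this puts the cheap step on your first instalment. NIR would need digestion data on much of the panel just to calibrate it.

Mill about 2 g per line through the same 0.5 mm screen, keeping the rest as seed. Wet duplicate 20 mg portions with 0.2 mL ethanol, disperse in 1.8 mL of 1 M NaOH, then dilute, acidify, add iodine and read at 620 nm. Defatting first with 85% ethanol reduces lipid interference. Put a normal and a high-amylose check on every plate.

Before committing, digest about 12 lines spanning the amylose range to see whether the rankings agree. If they do, spend the second instalment on the top 40 plus five random rejects, using 100 mg for 16 hours at 37 °C. Run duplicates on different days, with both check wholemeals in every bath, and repeat the lines ranked roughly 10 to 20. Allow about six runs.

Use one lot of pancreatic α-amylase for the whole final ranking, redigesting any contenders from the pilot if the lot changes between instalments. Lots can shift wholemeal values by different amounts in different lines, even when kit controls pass.

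If amylose spans only a few points or predicts poorly, digest every line once and repeat the best 30 instead. Ordinary durums mostly read around 1% or less and may be indistinguishable, so break any ties on agronomy or quality.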